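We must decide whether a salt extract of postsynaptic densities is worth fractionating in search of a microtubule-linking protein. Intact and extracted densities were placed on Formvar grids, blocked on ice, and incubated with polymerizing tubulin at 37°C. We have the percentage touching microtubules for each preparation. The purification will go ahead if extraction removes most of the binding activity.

Start with the two routes to a contact. A density associates with a microtubule with probability p, and a microtubule lies against it accidentally with probability b. If these are independent, the observed fraction f satisfies

1 − f = (1 − p)(1 − b), so p = (f − b)/(1 − b).

The decision depends on p(extracted)/p(intact). Shared background pushes the raw ratio toward one, which could hide a successful extraction. As b grows, the correction also becomes unstable, so b must first be made small.

Cold-blocked film can retain microtubules at 37°C, perhaps through sites exposed by warming, which plain warm buffer would leave uncovered. Therefore, remake both sets. Follow the cold blocks with 15 minutes at 37°C in 10% goat serum containing 1:100 protease inhibitors, then rinse and add tubulin.

The size of the benefit is not established, so compare particle-free grids given no block, the cold block, or both. Extend the warm block until the last are nearly bare. Finally, estimate b with identically blocked beads matched in size to each preparation, and proceed if the corrected ratio is convincingly below one half.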